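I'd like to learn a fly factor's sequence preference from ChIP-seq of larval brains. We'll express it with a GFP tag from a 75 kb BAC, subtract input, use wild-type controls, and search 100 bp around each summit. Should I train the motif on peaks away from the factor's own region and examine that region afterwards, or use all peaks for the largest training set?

Your training examples will be chosen by a score, and some have more material behind them than others. Abundance can then substitute for the activity you hoped to select. Something similar happens when macrophages ingest more of a bacterial mutant than of its parent: the heavier load probably makes a weak inducer of cytokines look fully effective.

In your brains, the heavier load is the DNA duplicated by the BAC. Its reads align to the native locus and probably lift background into significance. Training on everything could dilute the true motif, and you couldn't then use that motif as an independent test of those same peaks.

Go with your first option. Suspect calls can crowd the full source interval despite input and untagged controls, so withhold all 75 kb, flanking genes included. Train on the remainder, then scan the withheld peaks. Restore one only with independent support, such as a strong match near a distinct summit, and count that match as weak evidence if random 100 bp windows in the interval often match too.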